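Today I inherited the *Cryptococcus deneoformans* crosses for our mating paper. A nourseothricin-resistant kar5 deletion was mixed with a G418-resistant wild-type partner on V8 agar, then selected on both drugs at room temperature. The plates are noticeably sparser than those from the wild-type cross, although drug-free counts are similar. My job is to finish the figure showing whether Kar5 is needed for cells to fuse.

These plates can't settle that, because they record fusion times outgrowth. Nuclei often merge early here, so even one kar5 parent can reduce colonies three- to fourfold with cell fusion intact. Being a dikaryon doesn't guarantee growth. I need one fluorescent parent and about 100 tube-joined pairs per cross at 24 hours, scored for signal in both cells. I'll plot that fraction beside colony frequency, each relative to wild type. If only the colonies drop, I'll write that cells fuse normally and that loss afterward is inferred.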